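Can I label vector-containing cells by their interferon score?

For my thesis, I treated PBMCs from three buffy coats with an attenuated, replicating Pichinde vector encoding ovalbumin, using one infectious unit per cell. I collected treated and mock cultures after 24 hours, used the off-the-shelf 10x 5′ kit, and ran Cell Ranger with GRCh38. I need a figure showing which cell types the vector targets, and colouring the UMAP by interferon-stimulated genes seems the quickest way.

That figure would label bystanders as targets, because secreted interferon also acts on cells the vector never entered. You can measure vector RNA directly in the reads you have. Pichinde transcripts carry no poly(A) tail, yet the normal oligo-dT primer captures them well enough to map tropism without any custom oligos.

Build a reference containing GRCh38 plus annotated coding sequences for NP, GP, L, Z and ovalbumin, and rerun Cell Ranger on all cultures. Colour cells by whether any of those genes is detected. Beside the UMAP, plot the positive fraction of each cell type per donor, with a separate panel for depth-normalized NP in positive cells.

Under your conditions, something like a third of monocytes should light up, along with some dendritic cells and hardly any T cells. Mocks should stay blank. If treated lymphocytes or empty droplets show appreciable counts, suspect ambient RNA and use a stricter cutoff. Write "vector RNA detected" in the legend, since sensitivity is unknown and a positive cell need not be producing virus.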